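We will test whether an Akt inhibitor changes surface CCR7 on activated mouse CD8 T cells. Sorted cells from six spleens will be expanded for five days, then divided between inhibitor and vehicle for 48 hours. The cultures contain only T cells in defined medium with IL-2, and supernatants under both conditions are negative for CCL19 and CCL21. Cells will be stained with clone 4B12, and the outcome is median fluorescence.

Direct staining is appropriate for this comparison. It can mislead when one group has encountered more chemokine, as in an inflamed node, because CCL19 bound to CCR7 can reduce 4B12 binding. Reports of that effect are mixed, and anyone with such samples should check it by cold ligand loading and paired acid and mock washes. Here, both conditions lack the two ligands and the cells left tissue a week earlier, so no stripping step is needed.

We will harvest paired cultures together and stain equal cell numbers with the same antibody concentration, time and temperature. Each condition will include a viability dye and a fluorescence-minus-one control. All tubes will be acquired with the same instrument settings.

After gating live CD8 singlets, we will subtract background from each CCR7 median. The donor mouse is the unit of replication, and we will report the mean paired difference with its 95% confidence interval. A shift will be read as a change in surface CCR7 abundance.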